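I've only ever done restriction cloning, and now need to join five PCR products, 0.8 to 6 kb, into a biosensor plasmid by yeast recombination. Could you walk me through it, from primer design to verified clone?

Yeast will join all five in one transformation, provided neighboring pieces share their end sequences. Draw the finished plasmid first. It needs a yeast origin (CEN/ARS is the safest) and marker, plus an E. coli origin and resistance gene. Avoid repeated promoters or terminators, which recombine and delete whatever lies between them.

Give each primer about 20 annealing bases and a 30-base tail matching the neighboring piece, making 60 bp overlaps. If possible, put one junction inside the yeast marker, or keep marker and origin on separate pieces, which greatly reduces empty background.

Amplify with a high-fidelity polymerase, about 1 ng of plasmid template and 25 cycles. Treat with DpnI for an hour to destroy the template, then gel-purify, since short by-products carry the same tails and compete. If the 6 kb piece amplifies poorly, try another polymerase or split it into overlapping halves.

Mix about 0.1 pmol of each piece, which is 65 ng per kb, or roughly 50 ng of your smallest and 400 ng of your largest. No ligase is needed. Transform log-phase yeast, such as BY4741 for URA3 selection, by the lithium acetate/PEG/carrier DNA method, with 40 minutes at 42°C. Plate 10% and 90% on selective medium, allowing three hours in YPD first if you use a drug marker. Include an intact plasmid control and a mix missing one piece. After three days at 30°C, expect tens to hundreds of colonies, and far fewer from the incomplete mix.

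Screen eight to twelve by colony PCR across all five junctions. Miniprep three positives, breaking the cells first with Zymolyase or glass beads, and transform highly competent E. coli, because yeast yields very little plasmid. Miniprep two colonies from each, check by digest, and get whole-plasmid sequencing before freezing stocks.

If only the intact control gives colonies, or clones keep lacking one piece, recheck the overlaps. Products above 3 to 4 kb can have incomplete ends despite a correct-looking band, so re-amplify a dilution with 20-base primers matching the outermost bases. If that fails while the original template amplifies with the tailed primers, incomplete ends are possible, and it is worth remaking the piece with another polymerase, such as PrimeSTAR GXL, and retesting. You can also fuse neighboring small pieces by overlap PCR to reduce the fragment count.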